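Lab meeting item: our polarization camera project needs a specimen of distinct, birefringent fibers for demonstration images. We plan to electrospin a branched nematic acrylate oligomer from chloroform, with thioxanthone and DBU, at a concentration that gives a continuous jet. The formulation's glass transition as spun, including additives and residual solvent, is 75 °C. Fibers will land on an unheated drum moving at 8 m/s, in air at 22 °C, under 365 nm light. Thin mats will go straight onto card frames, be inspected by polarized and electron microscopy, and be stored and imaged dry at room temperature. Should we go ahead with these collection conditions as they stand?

The main way you could lose distinct fibers is for the oligomer to flow and merge at crossings before it has cured. That requires it to be mobile after landing. Your formulation has a glass transition of 75 °C, more than 50 degrees above the collection temperature, and that figure already includes plasticization by additives and residual solvent. Chloroform also evaporates quickly from a fine jet, so the deposited fibers should be glassy and hold their shape.

Curing may well be incomplete, because oxygen inhibits radical acrylate polymerization and a glass restricts the motion of reactive groups. That would matter if you intended to heat the fibers, soak them or use them as actuators. For dry storage and imaging at room temperature, vitrification supplies the stability you need. The lamp could warm the mat, but thin fibers on a drum moving at 8 m/s are well cooled by the air and the drum, making a 50 degree rise implausible at ordinary curing intensities.

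Birefringence depends on the mesogens being aligned within each fiber. The strong extension of an electrospinning jet favors that alignment, and rapid vitrification preserves it with or without crosslinking. The drum may not lay every fiber parallel, but a spread of directions is useful for demonstrating a polarization camera. As an illustration, a 1 µm fiber with a birefringence of 0.05 gives 50 nm of retardance, which is readily visible.

A branched oligomer could form beads or brittle fibers, but you are working at a concentration that sustains a continuous jet, and the card frames will carry the handling loads. Your planned polarized and electron microscopy will reveal any beading, breakage or weak alignment.

The risk of the fibers fusing or losing their orientation under these conditions is low, so go ahead with the collection as it stands.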